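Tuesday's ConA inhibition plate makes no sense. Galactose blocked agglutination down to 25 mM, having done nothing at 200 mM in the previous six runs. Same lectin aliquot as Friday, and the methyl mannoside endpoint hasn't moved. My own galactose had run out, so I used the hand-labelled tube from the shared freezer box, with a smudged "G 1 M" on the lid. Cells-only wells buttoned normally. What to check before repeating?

Check the tube first, because "G" is very probably glucose. ConA binds glucose but not galactose, and 25 mM is a believable glucose endpoint. Your unchanged methyl mannoside endpoint and normal buttons say the lectin and cells are fine.

1. Test the tube with a glucose strip or meter. Dilute a little 1:200 to give a nominal 5 mM, and run known glucose alongside. Use a glucose oxidase strip, such as a urine dipstick, since some meter chemistries also respond to galactose. A similar reading all but settles it.

2. Ask who made it. The owner or their notebook may identify it in a minute. Meanwhile, mark it as suspect and keep it for the comparison.

3. If it isn't glucose, check Tuesday's plate map and pipetting order. A swapped row or mannoside carried over on tips is the next likeliest explanation, and neither should recur with fresh tips for each sugar.

For the repeat, make galactose from the powder. I'd use 0.5 M, which is 0.90 g made up to 10 mL in assay buffer and dissolves more easily than 1 M. Run twofold dilutions of fresh galactose, the suspect tube and known glucose from the same top concentration, along with your usual methyl mannoside, lectin-only and cells-only wells. Include the suspect solution with cells but no lectin, to catch any direct effect on settling.

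If the tube tracks glucose and fresh galactose does nothing, you have your answer. If it inhibits but tests negative for glucose, it contains something else and isn't worth chasing. Only if fresh galactose also inhibits would I look further, starting with a different bottle and a back-titration to confirm four agglutinating units.

Record Tuesday's galactose row as excluded because of an unverified reagent. Your previous six runs still stand.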